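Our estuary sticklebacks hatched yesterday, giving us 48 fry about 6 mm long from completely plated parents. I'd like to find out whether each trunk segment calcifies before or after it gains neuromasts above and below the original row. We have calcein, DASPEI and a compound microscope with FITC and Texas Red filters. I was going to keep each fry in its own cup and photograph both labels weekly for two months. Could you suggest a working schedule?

Calcein keeps working when a stickleback is stained weekly, whereas DASPEI is reported to become unreliable on repetition. On your schedule, new neuromasts could seem late. Each plate's original neuromast also normally drops out of view, so you could not distinguish that event from a failed stain.

Put just eight fry in cups. From next week, give them 10 minutes in 0.2% calcein weekly, wash twice and photograph under light anaesthesia. Keep DASPEI away from them.

Take five of the remaining 40 each week, starting now and adjusting the pace to reach fully plated fish. After calcein, wait a day or two and give 15 minutes in 0.025% DASPEI. Rinse, photograph and retire each batch.

Rank those fish by plate count, including slivers, and tally neuromast positions in plated and bare segments. If bone comes first, off-midline neuromasts should be largely confined to plated segments.

The caution comes from one lab's unmeasured observation, with mixed results elsewhere. Using spare siblings, see whether two months of restaining gives lower counts than first stainings at matching stages.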